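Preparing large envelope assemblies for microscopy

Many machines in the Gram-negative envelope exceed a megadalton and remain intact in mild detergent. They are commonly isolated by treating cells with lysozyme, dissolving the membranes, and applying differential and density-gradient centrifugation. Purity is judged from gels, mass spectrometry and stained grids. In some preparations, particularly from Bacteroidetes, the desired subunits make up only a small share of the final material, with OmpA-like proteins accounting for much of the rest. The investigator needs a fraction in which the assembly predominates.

Centrifugation sorts particles, so a small protein attached to something large behaves as a large object. OmpA-like proteins attach to peptidoglycan. Where the wall is shielded from lysozyme in the intact cell, remnants are thought to carry clusters of these proteins into the target fraction, even when lysis looks complete.

The remedy is to postpone digestion. Cells are lysed in 1% dodecyl maltoside, and the clarified extract is centrifuged at about 140,000 × g for 40 minutes. The pellet is then suspended in 50 mM Tris pH 7.5, 500 mM NaCl and the same detergent, with protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme. Fifteen minutes at 37 °C allows the enzyme to attack the uncovered wall. A second, identical centrifugation recovers the assembly for CsCl banding, while liberated proteins should remain in solution.

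This practice rests on limited observations, and the remnants have not been demonstrated directly. Both orders should therefore be tested on a divided sample of any new organism. Little gain is expected where wall-binding contaminants are already absent.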